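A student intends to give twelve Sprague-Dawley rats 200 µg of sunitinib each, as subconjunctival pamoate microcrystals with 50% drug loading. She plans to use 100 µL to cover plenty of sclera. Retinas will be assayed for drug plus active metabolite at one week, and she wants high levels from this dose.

**What will her plan cost her?** She should expect retinal levels about 20-fold lower than the same dose gives in 5 µL, despite the wider coverage.

**Must she know why before acting?** No. Large blebs might leak through the needle track or lose more drug to conjunctival vessels. Neither explanation is established, but a small volume helps in both cases.

**What should she inject?** Her dose needs 400 µg of solids. She should suspend the crystals at 80 mg/mL immediately before use and inject 5 µL.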